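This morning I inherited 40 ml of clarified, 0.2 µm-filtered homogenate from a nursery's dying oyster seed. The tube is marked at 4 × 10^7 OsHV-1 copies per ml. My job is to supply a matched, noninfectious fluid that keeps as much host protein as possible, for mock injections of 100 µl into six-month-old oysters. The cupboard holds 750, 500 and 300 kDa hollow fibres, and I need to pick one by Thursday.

My instinct is to take the 750, since it should spare the most protein and the virion looks too big to fit. But those fibres can leak around 5% of this virus in a form that still infects. What would that mean here? An unfiltered injection holds four million copies, so my mock injection could hold 200,000. Susceptible animals might die at nearly the same rate from either.

The 500 is therefore my candidate, with the 300 in reserve. I will concentrate 10 ml tenfold, make both fractions back up to 10 ml with virus-free seawater, and run qPCR. Copies per ml times 0.1 ml gives me the dose.

Before handing anything over, I need survival curves for permeate, retentate, untreated homogenate and seawater. The permeate should track seawater while the homogenate kills. If infectivity remains, I will move to the 300 and retest.

I cannot skip this, because little is known about 500 kDa with undepleted homogenate. Even if it passes, I will write only "no infectivity detected" on the tube.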